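A behavioural scientist might assume that housing a mouse alone would make it a keener observer. Watching other mice receive a tone and a shock normally helps C57BL/6J mice learn that fear themselves. Yet observers isolated from the day before watching freeze less in their own training, for unknown reasons.

Cancer biologists meet something similar when counting colonies in soft agar. Several days in reduced serum can leave a cell line almost unable to form them, although the agar contains full serum. This too is unexplained. Both tests are uniform, and both partly report earlier living conditions.

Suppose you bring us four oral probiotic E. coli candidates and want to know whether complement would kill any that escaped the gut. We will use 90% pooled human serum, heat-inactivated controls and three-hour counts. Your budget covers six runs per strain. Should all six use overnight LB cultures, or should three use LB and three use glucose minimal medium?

The serum step is fixed, but the cells will have lived somewhere quite unlike the place you are asking about. Physiological states outlast their surroundings, so repetition can give you a precise answer about the wrong state. Your flask corresponds to the mouse's cage or the cancer cells' earlier dish. The direction, however, does not carry over: deprivation weakens those responses, whereas here the richer upbringing can lower survival and make a candidate look safe.

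We recommend splitting the runs. A probiotic killed after LB can multiply in serum after minimal medium, by an unknown mechanism. On limited mouse evidence, cells taken straight from feces resemble the minimal-medium cultures. Wash your starters and dilute them 1:100 into LB and into M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Match growth phase, wash, and assay promptly. Judge each strain on its highest survival, and where possible confirm with uncultured fecal cells from colonized mice.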